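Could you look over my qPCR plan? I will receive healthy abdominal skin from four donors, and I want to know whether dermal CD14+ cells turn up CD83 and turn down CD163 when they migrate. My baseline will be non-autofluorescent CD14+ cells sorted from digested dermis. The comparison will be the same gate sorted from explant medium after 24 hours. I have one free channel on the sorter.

Spend that channel on CD1c, compare CD14+CD1c+ cells from both sources, and save the negatives. Emigrants can be almost entirely CD1c+ dendritic-like cells, while digests also contain CD1c− macrophage-like cells, so a pooled comparison can mimic maturation. Direct evidence is limited and labs disagree, so count both subsets in fresh digests, emigrants (adherent ones too) and leftover dermis from two or three donors. If the negatives stay put, proceed with the CD1c+ comparison. If many leave, run your qPCR on each subset separately.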